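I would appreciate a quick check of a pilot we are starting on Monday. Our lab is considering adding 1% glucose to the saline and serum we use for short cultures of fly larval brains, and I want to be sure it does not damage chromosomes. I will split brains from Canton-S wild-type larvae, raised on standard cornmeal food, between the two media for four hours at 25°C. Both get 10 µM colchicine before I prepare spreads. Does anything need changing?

Your design can go ahead as written. Glucose interferes with colchicine arrest in pyridoxal kinase mutant brains, which are short of pyridoxal phosphate, and those cultures benefit from tyrosine because many spindles otherwise survive. You are using Canton-S on ordinary food. Wild-type brains lose their spindles in colchicine even at 1% glucose, so the usual arrest will serve for both of your media.

Assign brains from the same batch of larvae at random to dishes holding 2 mL. Add the colchicine after two and a half hours, leave it for 90 minutes, and continue with your normal hypotonic step and fixation. Have a colleague relabel the slides so that you score them blind.

Plan on eight or more brains and around 800 metaphases for each medium. Divide each brain's aberrations by its metaphases, multiply by 100, and compare the two sets of values. Both should sit below about one aberration per hundred cells. Because breaks will be so rare, give a confidence interval for the difference to show how large an increase you can exclude.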